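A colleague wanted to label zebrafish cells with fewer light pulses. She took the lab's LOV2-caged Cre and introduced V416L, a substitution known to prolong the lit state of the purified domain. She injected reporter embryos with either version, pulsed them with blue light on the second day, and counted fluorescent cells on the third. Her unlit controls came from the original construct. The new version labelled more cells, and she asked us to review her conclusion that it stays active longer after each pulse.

The usual approach treats the mutation as a timing adjustment and borrows the parent's dark baseline, but recovery mutations often damage the switch itself. Because excision is permanent, her extra cells could have been labelled at any time, without light.

Her first priority is to raise lit and unlit embryos for both constructs, matching dose, age and temperature. She should expect higher background in the mutant and build several alternatives. She should report each dark fraction separately, measure the ceiling with saturating light, and calculate induction as (light − dark)/(ceiling − dark). Leaky or unresponsive variants should be dropped.

Survivors can then be compared at pulse periods of 10 and 60 seconds, with 10–50% illumination. A slower variant should gain most on the parent across long gaps. She should not quote the purified domain's slowdown, since the fusion's may be far smaller.

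This expectation rests on limited yeast evidence, and reports from other labs are mixed. Her own unlit embryos will show whether it holds in fish.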